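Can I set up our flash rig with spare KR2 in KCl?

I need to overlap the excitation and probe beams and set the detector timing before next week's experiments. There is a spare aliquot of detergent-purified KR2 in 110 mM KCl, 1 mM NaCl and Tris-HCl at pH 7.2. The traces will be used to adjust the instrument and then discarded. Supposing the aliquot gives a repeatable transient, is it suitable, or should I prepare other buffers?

A flash-induced absorption transient appears where the probe passes through excited sample, and it starts with the flash, whichever ion supports the photocycle. That is all you need for alignment and timing, so your aliquot is suitable.

The buffer matters when someone interprets the small late signal. In detergent at pH 7.2 and 1 mM sodium, KR2's red-shifted O intermediate is only just visible, and 110 mM KCl brings out a small absorption from it. Results on that are not uniform between labs. A person assigning that signal should check their preparation against potassium-free buffer at the same sodium and pH, and use transport measurements to identify the ion being pumped.

Your traces will be thrown away once the instrument is adjusted, so no such conclusion depends on them. Follow the ordinary routine.

1. Put the cuvette in place and, following your laser safety procedure, roughly overlap the beams at low excitation energy.
2. Choose a probe wavelength that gives a clear transient. If O is too weak to tune on, use the ground-state bleach.
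3. Record once with the excitation blocked and once with the probe blocked. These traces let you recognize baseline noise, scattered flash light and electrical pickup.
4. Unblock both beams and adjust their overlap to maximize the transient, keeping the detector out of saturation. Leave enough time between flashes for the signal to return to baseline.
5. Locate time zero from the flash, then set the trigger delay so that each record includes some pre-flash baseline. Choose a sampling rate and window that cover the times you intend to study.
6. Repeat a few acquisitions to confirm that the onset and amplitude are stable, then lock the mounts and save the settings.

Go ahead and align with the spare aliquot in the buffer it is already in.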